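Skin disease after deleting a gene with OX40-Cre is easily blamed on the mouse's T cells, the intended targets. However, this genetic tool also deletes genes in epidermis, which can produce disease itself.

Likewise, the usual surface markers for dendritic cells admit unusual macrophages when applied to mouse colon, inflating the count and distorting the cells' apparent functions. Both labels reach further than their names suggest.

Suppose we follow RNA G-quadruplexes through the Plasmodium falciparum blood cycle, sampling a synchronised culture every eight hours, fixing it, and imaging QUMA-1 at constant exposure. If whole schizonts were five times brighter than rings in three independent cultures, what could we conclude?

This design borrows its proof of selectivity from other cells, so anything else labelled locally gets added to the intended target. Here DNA joins RNA, as macrophages join dendritic cells. Because schizonts have multiplied their DNA, we could mistake replication for RNA regulation. We could conclude only that dye fluorescence rises.

QUMA-1 favours RNA in human cells, but much of the fixed-parasite signal is nuclear and DNase-sensitive, and only some is RNase-sensitive. Both sources share one cell, so they can't be sorted apart. At every stage:

1. Incubate permeabilised slides for one hour at 37°C with buffer, DNase (about 0.12 U/µl), or RNases A and T1.
2. Stain with 1 µM QUMA-1, adding DAPI to verify DNA removal.
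3. Count only RNase-sensitive, DNase-resistant fluorescence as candidate RNA quadruplexes.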